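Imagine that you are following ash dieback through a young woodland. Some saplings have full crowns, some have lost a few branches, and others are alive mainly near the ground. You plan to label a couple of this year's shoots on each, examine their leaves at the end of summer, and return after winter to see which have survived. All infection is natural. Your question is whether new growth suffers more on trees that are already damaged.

Think about where your labels will end up. On a healthy sapling you choose a branch tip. On a nearly dead one you reach for the lush sprout at the collar. That sprout has a susceptible parent, sits beside infected litter and offers the fungus plenty of leaves. Yet such shoots can show far less necrosis and mortality than ordinary ones. Pool them, and your sickest trees may look healthy.

If sprouts make up a fraction f of the sample, pooled mortality is (1 − f) × ordinary mortality + f × sprout mortality. Should half your labels be on sprouts that hardly ever die, you halve your estimate.

So first, label comparable growth, say the terminal shoots of two reachable branches, noting origin and crown dieback. In September, count all leaves, necrotic leaves and leaf scars. In spring, record survival, but enter a shoot as missing if girdling below its annual growth killed it, because its own leaves may be blameless. Replace lost shoots with ordinary branch shoots, and lost saplings with symptomatic ones, or you will drift toward sprouts and tolerant trees.

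Next, graph both outcomes against leaf count and origin within plots and years. Begin by calling anything above 20 leaves very vigorous, and see whether your graphs agree. That check matters, because the evidence is thin and shows neither a mechanism nor lasting resistance. Analyse this class separately or, if it is rare, exclude it and say so.

Then fit two linked binomial models, with random effects for tree and plot-by-year. The logit of necrosis probability depends on crown status and tree cover. The logit of mortality probability depends on those two, plus necrosis probability and defoliation.

Finally, refit with the vigorous shoots restored and see how far your answer moves. If none of your n sprouts died, their mortality could still be about 3/n at the upper 95% limit, and higher if they share trees.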